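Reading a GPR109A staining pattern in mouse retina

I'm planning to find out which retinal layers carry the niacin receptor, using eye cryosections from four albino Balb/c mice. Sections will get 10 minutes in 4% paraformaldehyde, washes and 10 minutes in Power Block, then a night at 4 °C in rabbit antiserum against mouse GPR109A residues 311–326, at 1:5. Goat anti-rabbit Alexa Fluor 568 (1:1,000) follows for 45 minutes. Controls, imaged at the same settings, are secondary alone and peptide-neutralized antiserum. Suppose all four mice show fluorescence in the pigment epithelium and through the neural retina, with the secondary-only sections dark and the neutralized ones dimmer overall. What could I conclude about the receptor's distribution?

I want to work out what else could light up these sections. Paraformaldehyde can add autofluorescence, the retina has some of its own, and albino pigment epithelium has no melanin to hide it. The secondary could also stick to tissue. But the secondary-only sections share the fixation, washes and block and are dark, so those sources are small.

That leaves the antiserum. At 1:5, it could put roughly 2 mg/ml of rabbit IgG on the section overnight, about a thousand times a typical purified antibody concentration, and most of it is unrelated to GPR109A. Ten minutes of blocking is unlikely to prevent weak binding at that load. The secondary will report all of it, and omitting the primary cannot test for it. This background could easily be as large as the entire signal in a layer.

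What does the peptide do? It occupies antibodies that recognize residues 311–326, whether they would have bound the receptor or a similar epitope on another protein. Dimming therefore shows that some binding is peptide-sensitive, without identifying its target. The remaining fluorescence could be incomplete neutralization or unrelated IgG binding. All four mice would reproduce either artifact.

I could conclude only that the antiserum stains the pigment epithelium and neural retina. The widespread pattern probably includes substantial background, and I couldn't assign the receptor to any layer, or exclude it. I would affinity-purify and titrate the antibody, compare it with matched preimmune IgG, and stain Gpr109a-knockout eyes alongside, ideally albino ones. I would accept layers whose signal disappears in the knockout, with in situ hybridization as independent support.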